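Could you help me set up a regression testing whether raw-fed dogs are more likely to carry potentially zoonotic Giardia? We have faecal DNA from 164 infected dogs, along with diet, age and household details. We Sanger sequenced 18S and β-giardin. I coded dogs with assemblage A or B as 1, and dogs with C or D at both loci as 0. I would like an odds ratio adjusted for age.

Fix the outcome variable first, because your zeros may include carriers. Each PCR can favour one member of a mixture, and both of yours often miss B. A dog carrying D and B can give two clean D sequences.

1. Sequence glutamate dehydrogenase (GDH) from every extract, whatever the diet. Expect many failures, and consider adding assemblage-specific PCRs.
2. Check with known DNA mixtures that the panel reveals A and B alongside C or D. The evidence on which assay misses what is thin, and primers differ.
3. Code 1 for reliable A or B at any locus, repeating surprising results.
4. Code 0 only when assays able to reveal both have worked and found neither. Everything else is undetermined, including your present zeros.
5. Fit a logistic regression on diet and age, allowing for shared households. Tabulate undetermined dogs by diet, then refit with them assigned to each outcome, including opposite assignments in the two diet groups.

If the conclusion changes, these data cannot settle the question. Report each group's carriage as a minimum.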